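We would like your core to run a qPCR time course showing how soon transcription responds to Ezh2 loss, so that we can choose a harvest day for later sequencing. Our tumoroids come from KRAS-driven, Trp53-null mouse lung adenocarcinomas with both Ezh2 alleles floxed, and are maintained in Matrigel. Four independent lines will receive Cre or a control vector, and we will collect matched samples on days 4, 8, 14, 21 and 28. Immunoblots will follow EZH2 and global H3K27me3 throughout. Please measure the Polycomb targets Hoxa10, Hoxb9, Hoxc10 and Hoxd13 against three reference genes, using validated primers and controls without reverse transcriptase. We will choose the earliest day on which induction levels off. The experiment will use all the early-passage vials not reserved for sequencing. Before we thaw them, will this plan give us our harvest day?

A plateau can identify your harvest day only if the genes we measure rise, and rise in step with the wider response. The measurement itself looks sound. Three reference genes protect against one shifting, the controls without reverse transcriptase reveal genomic DNA, and four lines guard against a peculiar tumor. Four weeks should also allow H3K27me3 to dilute through division, and your blots should show EZH2 returning if unrecombined cells take over.

The difficulty is that all four targets are posterior Hox genes, which typically lie in some of the most heavily repressed Polycomb domains. Deleting Ezh2 leaves EZH1 able to assemble with the same partners. It is a weaker enzyme, but the remaining activity tends to concentrate at strong Polycomb sites, where PRC1 also helps maintain silence. If deletion slows proliferation, EZH1 gains more time to restore the mark between divisions. Your blots could therefore show a large global loss while these particular genes stay repressed.

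Would they be transcribed even if they lost the mark? They would still need activators, and lung epithelium does not normally run a posterior Hox program. Tumors sometimes do, so induction is possible, but nothing you have described shows it in these lines. Because the four genes share these obstacles, they could easily fail together.

We might then hand you flat curves near the detection limit, although more responsive genes had changed in the first week or two. Alternatively, a slow Hox rise could steer you to day 28, when sequencing would capture many secondary changes and the effects of selection. Either outcome would use up your spare vials.

I would not rely on this panel to give you the day, though I cannot predict any single locus with confidence. Keep the cultures and schedule, but before thawing, let us validate about eight additional Polycomb targets outside the Hox clusters, favoring those with low but detectable expression in your tumoroids. Bank RNA from every harvest in case those also disappoint. We can then choose the earliest plateau shared across responding genes and lines.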